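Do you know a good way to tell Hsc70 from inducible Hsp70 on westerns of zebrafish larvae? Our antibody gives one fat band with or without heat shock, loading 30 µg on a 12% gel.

Your antibody probably sees both, with abundant Hsc70 masking the induction. The best fix is an antibody specific for inducible Hsp70, with zebrafish validation, since mammalian specificity often doesn't carry over.

Meanwhile, load 5 to 10 µg on a 7.5% gel, run the 50 kDa marker near the bottom and use short exposures. The proteins are so close in size that they may still overlap, in which case 2D electrophoresis is the fallback. Deyolk young larvae, because yolk proteins distort this region.

For a positive control, give larvae an hour at 37 to 38°C and 4 to 6 hours of recovery, alongside untreated siblings. Check hsp70l by qPCR immediately after the shock to confirm it worked. If you only need evidence of induction, that alone will do.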